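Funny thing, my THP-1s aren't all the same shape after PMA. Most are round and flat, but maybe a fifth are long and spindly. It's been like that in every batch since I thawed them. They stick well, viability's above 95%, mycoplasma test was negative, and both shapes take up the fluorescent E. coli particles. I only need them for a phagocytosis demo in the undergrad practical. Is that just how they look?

Yes, that's just how they look. PMA-treated THP-1s commonly give a mixture of round, flattened cells and elongated, spindly ones, and a fifth is unremarkable. Yours adhere, are healthy, test negative for mycoplasma and take up the particles, consistently from batch to batch, so I wouldn't change anything.

The shapes largely reflect how individual cells attach, spread and move, and the proportions vary with PMA dose, resting time, density and surface. Shape alone doesn't tell you their activation state, so there's no need to describe them to the class as M1 and M2, or to stain for markers.

For the practical, keep the PMA protocol and particle dose that already work, and prepare a few spare wells. If your schedule includes a rest in PMA-free medium, keep that the same too. Aim for roughly 50 to 70% confluence so that students can tell where one cell ends and the next begins. About an hour with the particles at 37°C usually gives clear uptake, and a parallel well kept on ice makes a good negative control, since particles can bind but are barely internalised.

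The thing students most often misread is a particle sitting on top of a cell. If yours are fluorescein labelled, adding trypan blue just before viewing live cells quenches the outside ones while the internal ones stay bright. With pHrodo particles you can skip that, because they brighten as the phagosome acidifies. It's also handy to save a few good images beforehand in case somebody's well dries out.

Someone is bound to ask about the long cells, so put a picture of both shapes in the handout and say that both count. You could even have each pair score 50 to 100 cells for shape and uptake, then pool the class results to see whether the two differ.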